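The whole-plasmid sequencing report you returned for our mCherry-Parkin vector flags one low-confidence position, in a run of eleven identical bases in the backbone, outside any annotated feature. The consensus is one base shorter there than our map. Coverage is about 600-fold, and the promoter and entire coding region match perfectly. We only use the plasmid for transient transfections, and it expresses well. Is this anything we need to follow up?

No, this needs no follow-up, and you can keep using the plasmid. The missing base is most likely a sequencing artefact. Whole-plasmid sequencing generally uses nanopore reads, which often undercount long runs of identical bases. The error is systematic, so even 600-fold coverage does not remove it.

Even if the deletion is real, one base in an unannotated stretch of backbone should have no effect on your transfections. Your promoter and coding region match, and the plasmid expresses well. Keep your existing map, note the run length as unconfirmed, and file the report with it, since the same flag may appear if you sequence another prep or a derivative.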